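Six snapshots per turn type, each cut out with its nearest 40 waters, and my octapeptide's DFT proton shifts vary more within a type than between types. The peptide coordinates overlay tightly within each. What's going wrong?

Most likely you're seeing solvent noise. Each snapshot freezes one water arrangement, which can move an amide proton by 1 ppm or more, and six frames can't average that out.

Rerun the same frames without waters, in continuum solvent. This doesn't help every system, so check the scatter. If it collapses, stay with continuum. If it persists, suspect bond length fluctuations, which overlays hide, and optimise with the torsions restrained.

Amide protons will come out too far upfield, but that largely cancels between turn types unless an amide swaps water for an internal hydrogen bond. Alpha proton, alpha carbon and beta carbon shifts are less sensitive to hydration, but screen every nucleus for separation. Also try a cheap predictor such as SPARTA+, which may discriminate as well as DFT.

If you need absolute amide shifts, keep the waters, start with 50 to 100 independent frames per turn type and compare means and standard errors. Forty waters won't fully cover an octapeptide, so select them by distance, about 3.5 Å from any peptide atom, with point charges or a continuum beyond.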